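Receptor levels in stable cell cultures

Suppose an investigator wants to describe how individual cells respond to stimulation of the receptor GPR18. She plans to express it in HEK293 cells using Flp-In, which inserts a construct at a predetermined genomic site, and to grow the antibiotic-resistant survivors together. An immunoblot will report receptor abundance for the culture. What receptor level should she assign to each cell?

Such GPR18 pools in HEK293 cells contain everything from strong expressers to cells without detectable receptor, although Flp-In expresses some other receptors uniformly. The reason remains unsettled. A culture average exaggerates how many cells carry appreciable receptor and understates the highest levels.

Stain the pool beside untransfected parental cells, which define the detection limit, and plot per-cell intensity. Use chilled live cells and an extracellular tag for surface receptor, or permeabilised cells for total receptor. Keep the average for one tight positive peak. For a broad spread, try modelling the measured distribution, or co-stain a signalling readout and analyse positive and negative cells separately.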